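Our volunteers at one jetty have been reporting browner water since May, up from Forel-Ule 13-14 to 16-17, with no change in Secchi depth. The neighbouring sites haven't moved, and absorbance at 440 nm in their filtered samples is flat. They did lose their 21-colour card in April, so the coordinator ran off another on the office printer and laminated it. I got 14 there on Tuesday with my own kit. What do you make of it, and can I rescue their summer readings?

The replacement card is very probably responsible. Office printers don't reproduce colours faithfully, and laminate adds glare. The timing, your 14 and the steady Secchi and absorbance all point to unchanged water.

You can probably rescue the readings, to about one class:

1. Send a proper scale, but keep the homemade card, stored in the dark. A reprint won't have the same errors.
2. Compare it with yours in daylight. If its 16-17 resembles your 13-14, that settles it. If they match, watch the volunteers take a reading, checking shade, disc depth and sunglasses.
3. Have the volunteers collect about 20-30 paired readings with both scales, alternating the order and ideally without seeing each other's scores. Include other sites to cover the summer's range.
4. If the difference is steady, subtract it, probably about three classes. If it varies by class, use a lookup table. Check the summer series for drift too, since ink fades.
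5. Keep the originals, and flag corrected values with their uncertainty, starting from the day the card was first used.

If several true classes map onto one printed colour, report broad bands or leave those colour readings out of trend work. The Secchi data remain usable either way. Give the coordinator a couple of proper spares for the next loss.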